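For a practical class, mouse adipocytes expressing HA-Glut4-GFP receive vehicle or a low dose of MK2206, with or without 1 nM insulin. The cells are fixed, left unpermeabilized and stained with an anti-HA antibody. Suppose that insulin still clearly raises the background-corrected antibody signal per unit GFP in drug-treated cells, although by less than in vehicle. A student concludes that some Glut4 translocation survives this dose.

1. When can leftover signal falsely suggest surviving translocation?

This happens with AS160 T642 phosphorylation, which can persist after translocation stops. Evidence across labs is mixed, so compare both readouts before trusting that proxy.

2. Does that concern apply here?

It does not. Anti-HA staining of unpermeabilized cells measures surface Glut4 directly, so the student is right.

3. How should the result be reported?

Divide insulin's increase over basal with drug by its increase over basal with vehicle, and report that fraction as the surviving response, with its uncertainty.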